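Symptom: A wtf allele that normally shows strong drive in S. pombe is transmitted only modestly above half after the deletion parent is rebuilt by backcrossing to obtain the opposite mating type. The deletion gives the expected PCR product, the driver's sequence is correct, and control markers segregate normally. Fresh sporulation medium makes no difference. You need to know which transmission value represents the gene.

Possible cause: A paralog acquired driver sequence by gene conversion during backcrossing and now protects spores that inherit it. Checking the target or counting more colonies cannot identify this change. Direct evidence for such events is limited, so confirm the diagnosis.

Remedy:

1. Rank paralogs by protein similarity to the poison, putting close antidote-only genes first. Include imperfect matches.
2. Amplify them from both parents of the affected cross with primers in unique flanks, and Sanger-sequence the entire genes. Gels miss substitutions, and short reads may map to the wrong paralog. Consider long reads if candidates are numerous.
3. Compare each allele with its reference, the other parent and the driver. Inspect last exons, repeat counts and C-terminal residues.
4. Delete the suspect in both parents, or substitute a verified stock, and repeat alongside the original cross. Restored drive supports suppression. In the original cross, spores lacking both driver and suppressor should be depleted.

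Report the suppressor-free value as the driver's strength. If the paralogs are unchanged, an unrelated suppressor remains possible. In future, sequence rebuilt parents before mating them.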